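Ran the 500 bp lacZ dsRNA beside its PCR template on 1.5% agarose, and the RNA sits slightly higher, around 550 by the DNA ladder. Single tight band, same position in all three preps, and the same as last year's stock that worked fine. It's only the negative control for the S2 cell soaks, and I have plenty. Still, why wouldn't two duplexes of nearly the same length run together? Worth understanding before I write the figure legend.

Nothing is wrong: dsRNA normally runs a little slower than DNA of the same length. It forms an A-form helix, which is shorter, wider and stiffer than B-form DNA and holds counterions more closely, lowering its effective charge. A DNA ladder therefore gives only an approximate size, and 550 for 500 bp is unremarkable.

With one tight band in three preps, matching last year's working stock, you can go ahead with the soaks. A dsRNA ladder would only be needed if you wanted an accurate size.

For the legend, you could write: "The 500 bp lacZ dsRNA and its PCR template were resolved on a native 1.5% agarose gel. Markers are dsDNA; dsRNA migrates slightly more slowly than DNA of equivalent length."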